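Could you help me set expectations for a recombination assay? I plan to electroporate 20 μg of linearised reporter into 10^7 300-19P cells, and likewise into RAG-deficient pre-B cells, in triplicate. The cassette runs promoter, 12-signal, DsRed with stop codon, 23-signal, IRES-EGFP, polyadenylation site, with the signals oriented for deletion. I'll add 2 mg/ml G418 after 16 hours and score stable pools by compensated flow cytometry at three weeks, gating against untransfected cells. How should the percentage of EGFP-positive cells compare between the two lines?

The only polyadenylation site in your cassette comes after EGFP. The DsRed stop codon ends translation, but transcription continues, so the unrearranged reporter makes a DsRed–IRES–EGFP message. The IRES recruits ribosomes independently of that stop codon, which means EGFP will be made with or without recombination.

I would therefore expect a high and broadly similar percentage of EGFP-positive cells in both lines when gated against untransfected cells. Deletion might alter brightness, but differences in percentage will mostly reflect integration, silencing and G418 survivors lacking an intact cassette.

The informative change is loss of DsRed. RAG-deficient cells should remain red and green, whereas recombined 300-19P cells should become green only, provided no unrearranged copy remains. Score that fraction against the RAG-deficient background and confirm the junction by PCR, since damaged integrants can also lack DsRed. If you want EGFP to switch on with recombination, put a strong polyadenylation and transcription stop cassette after DsRed, inside the two signals, and check that the RAG-deficient pool is then EGFP-negative.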